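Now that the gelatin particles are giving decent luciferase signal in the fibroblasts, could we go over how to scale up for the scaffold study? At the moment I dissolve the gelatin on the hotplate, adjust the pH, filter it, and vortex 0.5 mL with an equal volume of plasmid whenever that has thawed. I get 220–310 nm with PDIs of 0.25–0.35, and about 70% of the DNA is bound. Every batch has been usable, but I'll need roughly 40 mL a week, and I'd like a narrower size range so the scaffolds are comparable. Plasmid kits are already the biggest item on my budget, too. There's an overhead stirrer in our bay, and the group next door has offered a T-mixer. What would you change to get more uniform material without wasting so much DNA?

I'd take the T-mixer, but first standardize the gelatin's temperature and waiting time. Both currently depend on when the plasmid thaws, which could explain much of your spread, since type A gelatin that is still hot gives larger, less uniform particles. Thaw the DNA first, dissolve the gelatin in a 40 to 55 °C bath for 30 minutes, adjust the pH and filter, then hold both solutions at 37 °C for 15 minutes. Check the liquid with a thermometer, as larger volumes cool slowly. The best temperature may vary with your gelatin and buffer, so try a small room temperature prep too.

Drive the mixer with a dual syringe pump, keeping your current concentrations and equal volumes. Try total flows of 5, 10 and 20 mL/min in 1 to 2 mL runs, aiming for a PDI near 0.2. Use short tubing, and prime and chase with buffer to save DNA. Scale up by running longer. I'd skip the overhead stirrer, which mixes less evenly. If the mixer fouls or offers no improvement, pool small vortexed batches.

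To reduce the 30% unbound DNA, try 1.5 and 2 times the gelatin, and a pH half a unit lower, in small vortexed preps with minimal salt. Watch for clumping near charge neutrality. Choose by luciferase per microgram of input DNA, because tighter binding can reduce release. Gigapreps or outsourced plasmid usually cost less per milligram too.

Confirm the winner on three separate days before making 40 mL. Load scaffolds by bound DNA, spread each batch across all experimental groups, and check size and expression after storage before relying on one weekly batch.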